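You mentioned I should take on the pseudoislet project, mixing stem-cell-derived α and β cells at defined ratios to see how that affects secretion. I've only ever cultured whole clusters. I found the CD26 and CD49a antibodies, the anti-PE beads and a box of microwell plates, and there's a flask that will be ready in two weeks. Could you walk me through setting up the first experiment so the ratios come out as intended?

Enrich each cell type separately, measure purity, and mix by corrected live counts. Start with three α:β ratios, say 20:80, 35:65 and 50:50, and rehearse on spare clusters if you can.

1. This week, check that both antibodies are PE conjugates and that you have columns and a magnet. Stain a sample for C-peptide, glucagon and somatostatin. Your α yield will probably limit you.
2. On the day, dissociate with TrypLE at 37°C for about 10 to 15 minutes, pipetting gently. Wash, filter at 40 µm, and reserve some unsorted cells.
3. Split the suspension, using CD49a for β cells and CD26 for α cells, because the beads can't distinguish two PE labels. Stain for about 20 minutes, wash, add beads for 15 minutes at 4°C, wash again and separate. A second column improves purity but costs yield.
4. Count live cells and check each fraction by rapid C-peptide, glucagon and somatostatin flow staining, scoring double positives separately. Somatostatin-producing δ cells can follow β cells into the CD49a fraction. This varies between labs, so measure the somatostatin-only share in yours.
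5. Correct for both fractions' contents. If the β fraction is 80% β and 5% α, and the α fraction is 70% α and 10% β, mixing them 82:18 gives about 20:80 α:β. Record each mix's δ share too, since somatostatin inhibits secretion and a shift in δ content could look like an α cell effect.
6. Treat the plates with anti-adherence solution and spin out bubbles. Seed about 1,000 cells per microwell, or 1.2 million for a well with 1,200 microwells, in your usual medium with 10 µM Y-27632. Mix evenly and spin at 100 g for three minutes.
7. Withdraw the inhibitor after 24 to 48 hours, changing medium slowly so aggregates stay put.
8. At five to seven days, compare secretion at 2.8 and 16.7 mM glucose, normalizing insulin to insulin content. Restain some aggregates for all three markers, since unequal survival shifts ratios.

Include β-enriched and unsorted reaggregates as controls, ideally in triplicate, and budget for losing at least half your cells. If α cells are scarce, drop a ratio or use 96-well low-attachment round-bottom plates, which need far fewer cells.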